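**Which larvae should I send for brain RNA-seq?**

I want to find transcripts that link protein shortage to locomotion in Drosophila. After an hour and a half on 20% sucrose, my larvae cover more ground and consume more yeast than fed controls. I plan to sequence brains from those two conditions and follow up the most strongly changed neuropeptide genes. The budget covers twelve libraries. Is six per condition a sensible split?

**Best answer**

Data like yours arise when one treatment creates two needs. Sucrose supplies no protein, which raises yeast appetite, and at 20% it also withdraws water, so larvae drink about double the normal amount. Their crawling returns to roughly normal after a quarter of an hour on water, while they still lack protein. The feeding result therefore cannot explain the movement, and your gene list would mix responses to thirst, sugar and protein shortage.

Before sequencing, prepare fed larvae, larvae kept on sucrose, and larvae given 90 minutes of sucrose followed by 15 minutes of water. Match collection times and use quick, uniform rinses. Measure speed and yeast intake in all three, since rescuing one says nothing about the other.

If water restores speed, make four libraries per group. Transcripts that recover with it are candidates for the water-dependent movement change. Those that stay altered may be nutritional, or may simply recover slowly, because the 15-minute timing applies to crawling. Check those by qPCR after longer rehydration and in larvae given complete food with 20% sucrose.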